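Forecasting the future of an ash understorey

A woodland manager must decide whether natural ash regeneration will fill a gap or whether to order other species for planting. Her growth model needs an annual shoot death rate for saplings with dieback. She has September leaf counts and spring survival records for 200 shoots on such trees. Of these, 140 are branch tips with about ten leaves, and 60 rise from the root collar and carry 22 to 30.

Dividing all deaths by 200 would probably make the forecast too hopeful. Very vigorous collar sprouts can suffer much less leaf necrosis and overwinter death than ordinary shoots, even though they have more leaves and grow on highly susceptible trees.

The pooled rate is (1 − f) × ordinary mortality + f × sprout mortality, where f is the fraction of sprouts. Here f is 0.3. If hardly any sprouts die, the model receives only about seven tenths of the true branch death rate, and the error compounds with each simulated year.

First separate shoots with more than 20 leaves. Plot necrosis and mortality against leaf count and origin within plots, since both the pattern and the cutoff rest on limited evidence. Then estimate crown shoot loss from ordinary shoots alone, reporting sprouts as their own class. Finally, rerun the forecast with the pooled rate to see whether the planting decision changes.

Do not count surviving sprouts as recovered trees. Getting through one winter does not establish lasting resistance.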